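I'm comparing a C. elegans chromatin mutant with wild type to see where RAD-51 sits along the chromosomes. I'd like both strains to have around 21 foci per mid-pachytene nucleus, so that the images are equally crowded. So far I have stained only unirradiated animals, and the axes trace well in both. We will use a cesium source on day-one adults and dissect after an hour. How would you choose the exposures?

Build a separate curve of foci against dose for each strain. For wild type, start at (21 − 5) / 0.7, about 23 Gy. You can anticipate around 12 foci at 10 Gy and 25 at 30 Gy, or 0.7 more per Gy. The familiar two or so breaks per Gy exaggerates that rise threefold and would have you underdosing at about 10 Gy.

Labs do not all agree on these values, so test them yourself. Some chromatin mutants also show more foci at a given dose, so yours may need less.

Run both strains at 0, 10, 20, 30 and 45 Gy, 22 to 24 hours post-L4, and fix at one hour. For each condition, count deconvolved stacks from six or more gonads across two biological replicates, leaving out apoptotic nuclei. Interpolate each strain's dose for 21 foci and repeat with fresh worms.

Try not to exceed 30 Gy in the final comparison. By 60 Gy, radiation itself removes the usual bias toward the outer chromosome thirds, which could hide or mimic your phenotype.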